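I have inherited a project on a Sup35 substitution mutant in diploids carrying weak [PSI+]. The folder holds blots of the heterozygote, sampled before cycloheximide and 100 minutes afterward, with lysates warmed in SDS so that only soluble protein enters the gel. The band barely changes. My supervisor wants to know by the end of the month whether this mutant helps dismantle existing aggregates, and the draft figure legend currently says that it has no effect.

I can't keep that legend without knowing what wild type does. Weak-variant aggregates go on capturing monomer after synthesis ends, so I expect its soluble pool to shrink. My flat band could reflect enough release to offset that whole loss.

I need the diploid with two wild-type copies, carrying the same variant at matched total expression. I'll sample five log-phase cultures per strain, split each between cycloheximide with and without 3 mM guanidine hydrochloride, and resample at about 100 minutes, adjusting after a wild-type pilot. Gel entry after 2% SDS at 53°C will give soluble protein, and boiling will give the total.

For each culture, I'll calculate R = soluble after / soluble before. I need statistical support for two things: the heterozygote's R exceeds wild type's, and inhibiting Hsp104 with guanidine brings its decline back. R never has to pass 1. The restored decline would show that the monomer can still be captured, while guanidine-treated wild type will show the drug's general effect.

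If both hold, I'll write "enhanced resolubilization, inferred indirectly."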